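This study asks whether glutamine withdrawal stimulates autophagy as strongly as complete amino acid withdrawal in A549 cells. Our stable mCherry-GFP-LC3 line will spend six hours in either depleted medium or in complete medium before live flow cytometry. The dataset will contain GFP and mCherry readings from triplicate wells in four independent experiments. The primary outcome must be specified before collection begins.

We specify two outcomes: autolysosome formation, 1 − R(GFP), and degradation, 1 − R(mCherry). To obtain R, divide each channel's depleted/fed median intensity in the reporter line by the same quantity in identically handled cells carrying mCherry-GFP without LC3. This removes fluorescence shifts unrelated to LC3. Positive scores indicate activation.

GFP/mCherry will not be primary, because lysosomal digestion can lower red nearly as much as green by six hours, making a responding culture look idle. That behaviour is not seen consistently across labs, so a pilot will test whether our cells lose mCherry during starvation.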